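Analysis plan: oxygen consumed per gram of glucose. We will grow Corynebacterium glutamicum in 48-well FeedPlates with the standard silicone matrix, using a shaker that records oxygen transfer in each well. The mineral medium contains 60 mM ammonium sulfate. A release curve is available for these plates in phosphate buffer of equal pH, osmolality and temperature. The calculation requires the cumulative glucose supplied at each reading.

Supply will come from a new calibration in cell-free culture medium. We will assay three wells per time point, correct for evaporation by weighing, and fit glucose mass = rate × time + initial burst, excluding any saturating region. The buffer curve would overstate supply about twofold, because ammonium roughly halves measurable delivery from this matrix, levelling off above about 20 mM. Ammonia may react with the embedded glucose, although this is unproven. Changing plate type will require recalibration, since one high-release silicone barely responds to ammonium, pH or osmolality.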